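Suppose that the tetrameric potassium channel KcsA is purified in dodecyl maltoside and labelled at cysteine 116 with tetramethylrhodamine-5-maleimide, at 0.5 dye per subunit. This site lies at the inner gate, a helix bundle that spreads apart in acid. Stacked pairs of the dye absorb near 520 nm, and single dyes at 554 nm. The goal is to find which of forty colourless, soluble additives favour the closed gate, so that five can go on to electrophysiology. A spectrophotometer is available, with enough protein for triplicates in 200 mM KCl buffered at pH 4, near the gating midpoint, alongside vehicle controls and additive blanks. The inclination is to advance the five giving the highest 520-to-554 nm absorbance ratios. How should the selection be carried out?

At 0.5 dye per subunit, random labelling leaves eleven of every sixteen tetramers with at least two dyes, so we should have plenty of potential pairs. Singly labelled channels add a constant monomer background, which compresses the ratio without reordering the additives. Before ranking anything, though, we need to know which end of the list holds the closers. The 520 nm band requires dyes to meet face to face, and ours are attached almost directly to the helices. Spreading the bundle might pull them out of reach, or it might give cramped dyes room to turn and pair. Both are physically reasonable.

No further argument will choose between them, and it took measurements on this labelled channel to show that the band grows on opening. The closed bundle may be too rigid for good stacking, although that explanation is unproven and the evidence covers only this dye and position. Taking the highest ratios would therefore favour additives that open the gate.

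We should send forward the five with the largest reproducible decreases from vehicle after blank subtraction. Additive-free samples at pH 7 and pH 3 will verify the direction in our preparation, and we should check that each shortlisted mixture is still at pH 4. We can be reasonably confident that this enriches for closers, with electrophysiology deciding which are real.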